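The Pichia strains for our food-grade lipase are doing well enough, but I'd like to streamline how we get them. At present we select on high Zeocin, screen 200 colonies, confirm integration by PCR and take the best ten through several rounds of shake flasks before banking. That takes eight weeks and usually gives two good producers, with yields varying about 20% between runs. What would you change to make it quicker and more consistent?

I'd replace most of the flask rounds with a deep-well activity screen, aiming for four to five weeks.

1. Pick about 90 colonies across 100 to 1,000 µg/mL Zeocin, since more copies can overload secretion.
2. Streak once to purify, because mixed colonies give inconsistent yields, and freeze stocks immediately.
3. Screen duplicate 0.5 mL cultures for lipase activity, with your best strain on every plate.
4. Confirm only the top five by PCR, then run one triplicate flask round.
5. Check the winners' stability without Zeocin before final banking.

The 20% variation is probably mostly from culture conditions, so standardize starting density, pH, fill volume and feeding. If you make strains often, targeted integration with a removable marker reduces screening further and simplifies food approval.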